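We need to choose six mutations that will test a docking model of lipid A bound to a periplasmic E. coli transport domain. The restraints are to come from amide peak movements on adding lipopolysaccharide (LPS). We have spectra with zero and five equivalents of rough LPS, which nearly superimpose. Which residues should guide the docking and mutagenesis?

Repeat the titration with smooth LPS before choosing residues. Fast exchange averages free and bound peak positions, so Δδ = Δδmax × occupancy. Mass action gives occupancy = [L]/(Kd + [L]), counting only free, accessible ligand. Poorly soluble rough LPS can therefore give almost no shift despite a nominal excess. O-antigen improves dispersal while lipid A still binds.

Go from 0.1 to about 0.8 mg/mL, checking intensities because micelle binding can erase whole domains' signals. Expect small, unsaturated shifts. Evidence covers one transport system, so confirm that your shifts cluster before using them as restraints.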